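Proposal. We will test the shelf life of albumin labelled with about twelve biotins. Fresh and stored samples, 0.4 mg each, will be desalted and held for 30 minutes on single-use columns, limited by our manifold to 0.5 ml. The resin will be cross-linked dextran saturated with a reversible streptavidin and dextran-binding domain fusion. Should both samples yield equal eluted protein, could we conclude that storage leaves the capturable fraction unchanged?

Review. Carry-over between samples is excluded by the single-use columns. I am less comfortable with measuring an amount on a small support whose receptors each need a sizeable mounting. Mountings probably consume surface and restrict the number of receptors. When samples outnumber those receptors, the readout reports the support's limit.

The dextran-binding domain is the mounting here, and these columns should fill at about 0.25 mg. Over a third of the stored albumin could become uncapturable with little change in the eluate. Equal yields could thus lead us to certify a deteriorating reagent.

Although random amine coupling makes poorer use of each tetramer, it gives about double the capacity per ml. Given the manifold, please select on density times albumins per tetramer: about 15 nmol/ml × 1 for agarose coupled at 1 mg/ml, versus 5 × 1.5 for the fusion. The agarose columns should hold about 0.5 mg, putting the proposed load at 80%. Confirm this by overloading one, and check that halving a fresh sample halves its eluate before interpreting equal yields.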